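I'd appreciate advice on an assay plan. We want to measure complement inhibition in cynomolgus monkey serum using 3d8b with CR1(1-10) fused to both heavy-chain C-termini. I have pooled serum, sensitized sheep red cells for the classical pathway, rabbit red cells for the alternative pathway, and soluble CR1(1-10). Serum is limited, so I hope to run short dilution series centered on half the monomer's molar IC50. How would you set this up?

Your serum is from monkeys, and the potency pattern for this fusion is known in human serum in vitro. There, two-unit 3d8b fusions are approximately 6 to 12 times as potent per mole as the monomer in the alternative pathway, while their strong classical inhibition comes without that large gain. Whether this holds in another species isn't established, but it is good reason not to stake scarce serum on a factor of two.

Spend some serum on a broad pilot.

1. Prepare both proteins by molarity of the intact molecule.
2. Titrate them side by side in each pathway, giving both the same serum pool, dilution and incubation within that assay.
3. Extend the alternative-pathway fusion series well below one-twelfth of the monomer's IC50, so that a human-sized gain would still be bracketed.
4. Divide the monomer's IC50 by the fusion's in each pathway, and compare the ratios.

If they differ, try separate expectations first, each drawn from its own ratio. Then center your short series on those monkey-serum values.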